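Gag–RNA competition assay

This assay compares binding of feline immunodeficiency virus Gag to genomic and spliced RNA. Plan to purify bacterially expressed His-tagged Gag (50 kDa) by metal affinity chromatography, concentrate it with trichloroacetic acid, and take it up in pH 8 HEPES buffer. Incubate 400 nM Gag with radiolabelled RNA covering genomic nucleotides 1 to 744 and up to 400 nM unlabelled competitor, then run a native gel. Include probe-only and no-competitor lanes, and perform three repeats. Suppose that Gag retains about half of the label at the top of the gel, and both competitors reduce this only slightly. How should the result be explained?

The telling detail is the trichloroacetic acid step. TCA concentrates protein by denaturing and precipitating it, which is fine before SDS-PAGE but harmful before a binding assay. The acid also strips zinc from the nucleocapsid zinc fingers that Gag uses to recognise its packaging signal. Taking the pellet up in HEPES restores the pH, but is unlikely to refold a 50 kDa multidomain protein properly. Much of the Gag will probably be aggregated before it meets any RNA.

That would account for both observations. Denatured Gag is still rich in basic residues, so its clumps can trap RNA, and they are too large to enter the gel. They offer many nonspecific sites, so neither competitor displaces much label. Native Gag can also form large complexes on a long RNA, but if these were reversible and selective, 400 nM genomic competitor should take a substantial share of the protein away from a trace probe. The probe-only lane shows only that retention requires the protein preparation, and three repeats would reproduce the same artefact.

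The best explanation is therefore nonspecific trapping by aggregated Gag. The result does not show that Gag binds the two RNAs equally, and the 50% retention is not a measure of affinity.

Prepare the protein again without TCA. Keep it in high salt with a reducing agent and a little zinc, concentrate it gently by ultrafiltration, and isolate the soluble peak by size exclusion. Check that A260/A280 is near 0.6 to exclude substantial bacterial nucleic acid. Then spin a sample in binding buffer without RNA and confirm that Gag stays in the supernatant. Compare genomic and spliced competitors only once unlabelled genomic RNA clearly competes with its own labelled counterpart.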